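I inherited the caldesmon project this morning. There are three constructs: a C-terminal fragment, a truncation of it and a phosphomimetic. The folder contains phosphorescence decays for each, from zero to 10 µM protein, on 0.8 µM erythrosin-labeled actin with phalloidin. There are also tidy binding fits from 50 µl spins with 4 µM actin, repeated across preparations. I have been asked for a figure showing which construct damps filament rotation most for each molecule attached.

Everything gets divided by occupancy, and nobody has measured that at 0.8 µM actin. I could calculate it, but Kd and Bmax are apparent constants that may not survive dilution. If the truncation binds half as much as I assume, I will halve its effect per molecule and roughly halve its cooperativity. Every replicate would share that error.

Would the depletion correction save me? I need it anyway, but omitting it underpredicts binding at low actin, so it cannot cure an overprediction. Nor can I check just one construct, because its relatives may behave differently.

1. I will pellet all three at 0.8 µM actin, copying the label, phalloidin, buffer and temperature from the cuvettes. Using 250 µl keeps the amount of actin unchanged. This step deserves most of my effort.

2. I will span zero to 10 µM and take v, bound molecules per protomer, solely from those spins. Drawing the old predictions on top will show whether earlier conclusions need revisiting.

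3. I will turn each decay's initial and final anisotropy into an angle, θ = arccos[−0.5 + 0.5√(1 + 8√(r∞/r0))].

4. I will fit θ(v) = θsat − (θsat − θ0)(1 − v)^n, with θ0 for actin alone. The exponent roughly counts protomers influenced per molecule. Unless the curve clearly beats a straight line, I won't claim cooperativity.

5. I will list θ0 − θsat and n separately, since their product sets the effect per molecule at low coverage.

6. I will look for bundles by turbidity and by FRET between separately labeled filaments, with 20 mM MgCl2 as my positive control. Loose bundles could escape FRET.

The old fits may turn out fine. This failure is thinly documented and unexplained, so I can't guess which construct it would affect. Any plateau seen directly in the titrations stands either way.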